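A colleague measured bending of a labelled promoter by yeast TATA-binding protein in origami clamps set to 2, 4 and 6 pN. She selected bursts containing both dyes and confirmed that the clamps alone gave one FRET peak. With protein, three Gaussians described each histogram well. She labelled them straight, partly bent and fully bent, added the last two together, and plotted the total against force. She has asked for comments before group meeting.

Measure this promoter with the protein as a free duplex before calling anything partly bent. Keep the labels, buffer, concentrations and burst selection unchanged, and include a duplex blank. Her present control cannot reveal background that needs protein and origami together. Such events can survive two-colour selection and fit a Gaussian nicely.

She should also cut the spring for a zero-force sample and compare other promoters and proteins. Middle density that is lacking on duplexes but persists throughout the origami series should be treated as carrier-associated.

In that event, her sum overstates bending by m(1 − f), where m is the background share and f the true bent fraction. A background of one tenth would turn 20% into 28%. Rare bending is inflated most, so her curve would be too flat.

She should then refit with the middle area fixed, choosing it from normalised histograms whose outer peaks are well separated, and plot A_bent/(A_bent + A_unbent). Residuals should be acceptable everywhere, and the trend should survive plausible changes to that area.

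A middle peak that appears on the duplex, or varies systematically with force or added factors, should stay free while she investigates dye effects, exchange or a real intermediate.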